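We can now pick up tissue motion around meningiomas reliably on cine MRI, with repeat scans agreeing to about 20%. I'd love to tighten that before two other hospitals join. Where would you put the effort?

I'd put it into making positioning and region definition reproducible, since motion changes steeply near a tumour boundary and small shifts can change the answer considerably.

First, find where the 20% comes from. In five to ten patients, scan twice without moving them, then again after repositioning, and have two people analyse the results independently.

If the readers disagree, segment once on the structural scan, register that to each cine, and use an automatic rim, starting about 2 to 8 mm outside the tumour and excluding CSF and large vessels. A regional median is steadier than a maximum.

If repositioning dominates, use automatic slice alignment and consistent head padding. Consider 3D if you currently use single slices and can afford the time.

If back-to-back scans disagree, work on gating and signal. Reject irregular beats and average two acquisitions, which cuts independent random error by about 30%. Check the error in microns too, as 20% of a tiny displacement may already be your noise floor.

Then freeze the protocol, matching acquired voxel size, temporal resolution and trigger type across hospitals, and process everything centrally. For phase-based optical flow on 3D cine, choose one voxel size between 1.2 and 1.8 mm, since coarser voxels can inflate displacement even with matched processing. That limit is approximate, so scan a volunteer at both sizes before accepting anything coarser. Send a motion phantom and two or three volunteers to all three sites before recruitment, because scanner differences could outweigh your gains. If 20% is already small beside the differences between patients, go straight to this step.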